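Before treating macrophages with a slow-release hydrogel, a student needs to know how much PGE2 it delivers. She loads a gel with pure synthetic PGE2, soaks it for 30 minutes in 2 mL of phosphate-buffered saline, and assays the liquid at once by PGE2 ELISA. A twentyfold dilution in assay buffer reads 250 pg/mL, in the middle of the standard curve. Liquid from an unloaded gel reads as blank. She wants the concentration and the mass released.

An antibody responds to everything it binds, so an ELISA reading can be approximated as

reading = PGE2 + Σ(fᵢ × Cᵢ),

where Cᵢ is the concentration of another lipid and fᵢ is its response relative to PGE2.

In activated macrophage supernatants, the sum may be substantial, because the cells also release PGD2, thromboxane and other cyclooxygenase products. That probably explains why kits can exceed isotope-dilution mass spectrometry there. Findings differ between laboratories, so anyone needing absolute values from such cultures should check paired aliquots by both methods.

This sample, however, contains pure synthetic PGE2 freshly released into saline. No cells have contributed other lipids, so the sum vanishes and the reading equals PGE2. The unloaded gel also shows that the material contributes no signal. The ordinary ELISA calculation therefore applies.

Correcting for dilution gives 250 pg/mL × 20 = 5 ng/mL. At 2.84 nM per ng/mL, that is 14.2 nM. Multiplying 5 ng/mL by 2 mL gives 10 ng released, which she can report as PGE2.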